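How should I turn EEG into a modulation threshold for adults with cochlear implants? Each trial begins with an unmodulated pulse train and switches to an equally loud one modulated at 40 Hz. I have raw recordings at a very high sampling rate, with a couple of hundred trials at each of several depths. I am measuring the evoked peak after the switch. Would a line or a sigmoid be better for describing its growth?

Neither will help much. Expect most users to lack that peak at anything less than full depth, including depths they encode. A curve fitted mostly to noise gives a threshold that is too high or undefined.

Look instead at the modulated stretch for the auditory steady-state response, which requires locking to the envelope and often survives at shallower depths.

The implant also produces 40 Hz, so first interpolate across each pulse artifact in the unfiltered channel between the opposite mastoid and Cz. Then collect full-depth runs at 34, 37, 40 and 43 Hz for each person. Plot unwrapped phase lag in degrees against frequency and divide the slope by 360. Neural activity gives 0.030–0.050 seconds. Artifact gives about zero, in which case report the person as unmeasurable.

Next, take the 40-Hz Fourier coefficients of N clean, whole-cycle segments per depth. From the mean m and covariance S of their real and imaginary parts, calculate T² = N·mᵀS⁻¹m. Test F = (N−2)T²/[2(N−1)] on 2 and N−2 degrees of freedom. The shallowest depth reaching p < 0.05 bounds the encoding threshold from above.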